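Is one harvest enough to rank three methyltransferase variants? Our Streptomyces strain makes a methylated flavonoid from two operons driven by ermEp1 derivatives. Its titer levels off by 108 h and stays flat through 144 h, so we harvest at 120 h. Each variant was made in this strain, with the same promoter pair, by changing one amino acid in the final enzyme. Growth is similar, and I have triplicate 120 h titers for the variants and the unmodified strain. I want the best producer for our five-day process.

Yes, go ahead with those measurements. A shared harvest becomes misleading when native promoters have been replaced in some strains and everyone is still sampled at the native strain's optimum. Replacement promoters can delay and prolong production, so a good producer may be caught partway through its run.

Your strains all have the same promoter pair, and you chose 120 h from a production curve measured with that pair. Any delay those promoters cause is already built into your schedule.

Convert peak areas to titers with a standard curve, correcting for dilution and extraction volume. Plot the individual cultures and their means. If the spreads are similar, use one-way ANOVA with Dunnett's comparisons to test each variant against the unmodified strain, and report the differences with confidence intervals. Check the unmethylated precursor peak too, since leftover precursor may complicate purification.

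Take the variant with the highest convincing gain and confirm it in fresh cultures, again at 120 h. If none clearly improves on the control, keep your current strain.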